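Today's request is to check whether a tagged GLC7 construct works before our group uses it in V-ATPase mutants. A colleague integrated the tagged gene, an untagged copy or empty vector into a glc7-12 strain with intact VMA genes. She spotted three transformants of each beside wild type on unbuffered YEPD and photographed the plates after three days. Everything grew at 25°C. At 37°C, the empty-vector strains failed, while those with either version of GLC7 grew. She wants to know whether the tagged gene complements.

A complementation test needs conditions in which the mutant cannot grow unaided. For glc7-12, that becomes a problem on YEPD buffered to pH 5 with potassium succinate and phosphate, the usual medium for vma strains, because the single mutant grows on it at 37°C. Her plates were unbuffered, so ordinary temperature sensitivity is expected, and the empty-vector rows agree. I can read the photographs in the usual way.

1. I will start with the 25°C plate and check that all strains grow out to a similar dilution. That tells me she loaded comparable numbers of live cells and that neither construct causes an obvious defect.
2. I will look at wild type at 37°C. Healthy growth there shows that the plate and the incubation were suitable for yeast with normal Glc7.
3. I will record the last dilution with growth for each empty-vector transformant at 37°C, or record none. This is the baseline for rescue. A faint film in the densest spot does not count, since cells can divide a little before they arrest.
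4. I will score the tagged and untagged transformants on that same plate, noting both the last dilution with colonies and the colony size. Matching growth means full complementation at the resolution of a spot test. Growth above empty vector but below the untagged copy means partial complementation.
5. I will check that the three transformants of each kind agree. If one differs, its integration needs verifying before anyone keeps it.

From what she describes, the answer is yes: the tagged gene complements the growth defect of glc7-12. The scores will tell me whether to call the rescue full or partial. I will word the conclusion in terms of growth, because a spot test does not measure every function of the phosphatase. The plates in hand are sufficient, and she can have her answer today.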